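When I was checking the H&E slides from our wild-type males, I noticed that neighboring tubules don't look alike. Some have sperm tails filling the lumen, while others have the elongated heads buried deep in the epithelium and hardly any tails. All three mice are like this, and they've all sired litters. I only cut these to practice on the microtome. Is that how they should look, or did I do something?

That's exactly how they should look. Sperm production runs in a cycle, divided into twelve stages in the mouse, and neighboring tubules are usually at different points. You can follow the sequence on your slides:

1. Around stages I to VI, elongated heads sit within the epithelium, deepest at about IV to V, and the lumen looks fairly empty.
2. At VII to VIII, the heads line the lumen and their tails fill it, just before release.
3. At IX to XII, those sperm have gone and the next spermatids are elongating, so there are no round ones.

Cutting faults show up as scores, folds or chatter that ignore tubule boundaries. Keep these slides as a wild-type reference, and try PAS with hematoxylin if you'd like to learn staging, since it shows the acrosomes.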